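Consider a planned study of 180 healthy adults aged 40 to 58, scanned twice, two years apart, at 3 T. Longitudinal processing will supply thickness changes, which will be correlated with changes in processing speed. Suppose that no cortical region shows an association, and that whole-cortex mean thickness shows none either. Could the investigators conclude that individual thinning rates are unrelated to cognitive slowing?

The argument leans on an aggregate to confirm what its components failed to show. That works only if aggregation improves the ratio of real variation to error. When components change in partly different ways, combining them discards some of each.

The components here are regions, and the real variation is the spread of thinning rates among people. Treating the mean as the clean, decisive test would turn a correlation weakened by noise into evidence of no relationship.

In healthy adults, whole-cortex averaging is known to reduce slope variance and error by similar proportions. The mean is thus little more reliable than an ordinary region, and with this schedule and age group, most of its observed slope variance will be noise.

Before interpreting the null, estimate slope variance, S, from similarly aged adults with four or more scans spanning over four years, and error variance, E, from rescans on different days. Use several cohorts, since no single ranking is dependable. Calculate S/(S + E/2), and report that imaging error alone multiplies any true correlation by roughly the square root of that value.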